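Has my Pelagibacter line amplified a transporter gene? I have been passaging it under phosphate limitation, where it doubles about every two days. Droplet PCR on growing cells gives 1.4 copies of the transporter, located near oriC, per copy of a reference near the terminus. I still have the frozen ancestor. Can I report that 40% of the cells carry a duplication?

Best answer: First remeasure against a nearby single-copy gene, ideally within 10 kb but outside the suspected duplication. Unfinished chromosomes carry extra origin-region DNA, and slow growers may replicate slowly enough to give 1.4 without any amplification.

Grow the ancestor to the same stage in the same medium, then measure transporter/neighbor and neighbor/terminus in both lines. This reveals your organism's bias, which borrowed fork speeds cannot predict. Matching ratios argue against amplification. If either ratio is reproducibly higher in the evolved line, sequence it, since a large duplication could include the neighbor.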